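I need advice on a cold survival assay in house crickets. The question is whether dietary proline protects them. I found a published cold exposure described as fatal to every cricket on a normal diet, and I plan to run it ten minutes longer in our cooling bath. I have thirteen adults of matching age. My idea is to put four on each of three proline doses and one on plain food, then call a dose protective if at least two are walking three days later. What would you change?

Your rule could easily pass a dose that does nothing. Suppose half of ordinary crickets can survive your bath. At least two of four would then live 69% of the time, and whether the single control died would be a coin toss.

Begin with the source. "Every cricket" may mean one animal at the relevant exposure. Find that number, n, and calculate 1 − 0.05^(1/n), the one-sided 95% upper limit on survival when all have died. It is 95% for one cricket and still 53% for four. Without n, you have no verified baseline. Ten extra minutes cannot supply one, especially with a different colony and bath.

Now budget for survivors on plain food. There is little evidence on how often lethal conditions fail to replicate, so chill some untreated crickets yourself or plan across a range of rates. Take p as the average of the expected survival rates and d as their difference. You need around 16p(1 − p)/d² + 2/d animals per diet for 80% power at two-sided 5% significance. If proline gives 90% survival, that means 14 per diet against a baseline of 30%, or 26 against 50%.

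With only thirteen, test one dose. Draw lots to put six on proline and seven on plain food, and chill them together. Groups this small are the bare minimum and will miss all but very large effects.

Let those controls decide the outcome through Fisher's exact test. Under your original rule, two survivors of four beside one dead control would give a one-sided p-value of 0.6, and you could only report the counts as inconclusive. Use the published baseline only for conclusions that withstand its upper limit.

Also settle beforehand on an injury assay for both diets, such as viability staining of muscle. A cricket that walks may still have internal damage.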